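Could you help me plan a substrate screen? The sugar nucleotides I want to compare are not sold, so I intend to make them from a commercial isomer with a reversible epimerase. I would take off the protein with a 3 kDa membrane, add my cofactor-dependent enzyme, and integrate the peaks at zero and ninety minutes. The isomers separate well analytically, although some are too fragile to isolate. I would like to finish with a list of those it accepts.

Build that list from products formed in reactions where the isomers cannot interconvert. Even a tight membrane may leave some epimerase activity, and then consuming one isomer pulls all the others down with it. Your two time points would score every one as a substrate.

Put most of your effort into validating the filtrate. Supplement it with fresh commercial isomer, omit your enzyme, and see whether the composition moves back towards equilibrium over at least ninety minutes. You have to disturb the ratio, since an equilibrated sample stays the same either way. The warning rests on reaction behaviour in one system, so only this check will tell you about your membrane.

Should the ratio move, try another treatment, such as capturing the epimerase on a resin. Repeat the test and make sure the fragile sugars remain intact. Removing most of the protein may be insufficient. Below saturation, indirect depletion can have a half-life as brief as 0.69/((kcat/Km) × [epimerase]), which is about 12 minutes for 10 nM epimerase at 100,000 per molar per second. Also include a reaction with epimerase deliberately restored, as peaks that vanish sooner are probably feeding another isomer.

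In the screen itself, sample early and often, and identify every product. Expect one per true substrate. If there are fewer, suspect interconversion, unless products overlap or your reaction destroys the stereocentre that distinguishes them. Continued product formation after its apparent source runs out is another warning.

To assign those products, test the commercial isomer straight from the vial, then any others you can purify. For the fragile ones, make smaller subsets with a more selective epimerase, if available, and validate those filtrates too.

Close the balance between substrate, product and cofactor against a control without your enzyme, since fragile sugars also decay to free nucleotide.

With an inactive filtrate, and no interconversion arising spontaneously or from your enzyme stock, loss with matching product establishes acceptance. Otherwise, state that at least one isomer reacts and leave them unranked.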